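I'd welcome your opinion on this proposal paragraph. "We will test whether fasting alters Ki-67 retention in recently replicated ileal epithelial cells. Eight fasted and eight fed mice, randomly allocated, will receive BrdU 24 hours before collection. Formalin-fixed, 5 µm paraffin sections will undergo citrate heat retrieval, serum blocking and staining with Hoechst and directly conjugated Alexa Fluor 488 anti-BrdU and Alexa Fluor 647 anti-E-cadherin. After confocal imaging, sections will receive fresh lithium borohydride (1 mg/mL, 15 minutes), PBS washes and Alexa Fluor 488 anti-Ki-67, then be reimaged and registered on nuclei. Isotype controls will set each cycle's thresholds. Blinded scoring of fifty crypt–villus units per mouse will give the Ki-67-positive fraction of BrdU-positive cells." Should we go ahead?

The readout depends on detecting two nuclear antigens independently, so I would start with whether each will stain. BrdU needs exposed DNA, and you have no acid step, but citrate heat retrieval generally provides enough denaturation in paraffin sections while preserving Hoechst staining. It also suits Ki-67. Brief borohydride treatment is unlikely to destroy that epitope, and Hoechst should survive well enough for registration.

The timing is reasonable too. After 24 hours, labelled cells should lie mainly in the crypts and lower villi, with little loss from the tips. Fasting may slow migration, but scoring whole crypt–villus units captures the cells wherever they sit. E-cadherin outlines and thin confocal sections should limit confusion between crowded neighbours.

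The most consequential risk comes from reusing Alexa Fluor 488. Any BrdU fluorescence surviving into the second cycle would look like Ki-67 in exactly the nuclei you are scoring, pushing both groups toward complete retention. Fresh lithium borohydride at this concentration and duration normally inactivates that dye well, so I see no reason to change fluorophores. The first antibody remains bound, but direct conjugates leave no secondary antibody to detect it again, and any remaining E-cadherin signal is in another channel. Still, a section given only isotype antibodies in both cycles never contains bright BrdU signal, so it would look clean even if the moisture-sensitive reagent had lost activity.

I would go ahead, with one precaution inside the controls you already plan: run the second-cycle isotype on sections that received real anti-BrdU and the same borohydride treatment. If their BrdU-positive nuclei fall to the level of unlabelled neighbours, carryover is unlikely to affect your fraction. I am fairly confident that they will, and that the staining sequence will work as written.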